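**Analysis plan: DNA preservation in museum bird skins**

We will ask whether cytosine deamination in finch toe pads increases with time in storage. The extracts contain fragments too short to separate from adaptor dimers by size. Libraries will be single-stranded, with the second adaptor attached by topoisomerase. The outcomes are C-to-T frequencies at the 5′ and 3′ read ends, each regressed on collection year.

Only libraries made without UDG or APE 1, using a first adaptor with an abasic dSpacer replacing uracil, will enter the regressions. Digesting uracil-containing dimers, even after strand copying, can flatten the 3′ outcome while 5′ damage, yield and mapping appear normal. Because the spacer controls dimers less well at very low input, blanks and a dilution series will set our minimum input. Shallow sequencing will check for C-to-T rises at both ends. Evidence for the artefact is sparse, so we will separately compare treated and untreated aliquots of one extract.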